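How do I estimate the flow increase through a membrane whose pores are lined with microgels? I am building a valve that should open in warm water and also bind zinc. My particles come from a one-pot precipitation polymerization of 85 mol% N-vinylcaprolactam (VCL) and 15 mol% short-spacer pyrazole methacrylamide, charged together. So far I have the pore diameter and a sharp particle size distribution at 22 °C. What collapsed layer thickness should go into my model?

A sharp size distribution at room temperature says nothing about whether particles contain the VCL that makes them collapse. Yours may contain hardly any, in which case the valve will not open.

Although faster methacrylamide consumption suggests a core wrapped in poly(VCL), hydrophobic groups close to the backbone can stop VCL from joining at all. At your feed, batch synthesis can deliver uniform particles of practically pure comonomer. Settle this before modeling flow.

1. Weigh a dialyzed, thoroughly dried portion and a benzyl benzoate standard into deuterated chloroform. Acquire a proton spectrum and select a pyrazole signal beyond 6 ppm that the standard does not overlap.
2. Find the comonomer amount, n = n_standard × (I/H)/(I_standard/H_standard), where each I is a peak area and each H is the number of protons behind it.
3. Find the VCL amount, v = (m − nM)/139.2. Here m is the portion's mass in grams, M is the comonomer's molar mass, and crosslinker is disregarded. Your real comonomer fraction is n/(n + v).
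4. Get hydrodynamic diameters at 20 and 50 °C. Equal values and absent poly(VCL) peaks indicate exclusion. A larger, broader distribution when hot suggests aggregation, so keep that diameter out of your model.
5. Back up any apparent transition with turbidity and weakening poly(VCL) peaks in heavy water. Make sure it reverses on cooling, since your valve must also close.

If VCL is missing, your best option is a long-spacer pyrazole methacrylate, which should match feeds between 5 and 15 mol%. Failing that, cut the loading or let VCL and crosslinker react for about three minutes before adding comonomer. Expect some excess comonomer even then, and refine the timing from your spectra. Repeat the imaging too, because late addition can produce nonspherical particles.

This guidance comes from a small family of monomers, so use your own verified hot and cold sizes as the starting estimates for layer thickness.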